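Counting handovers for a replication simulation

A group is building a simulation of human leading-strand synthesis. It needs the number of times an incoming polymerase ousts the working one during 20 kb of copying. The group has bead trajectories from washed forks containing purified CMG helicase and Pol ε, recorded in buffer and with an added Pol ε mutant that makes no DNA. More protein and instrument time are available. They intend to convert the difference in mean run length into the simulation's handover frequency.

Begin with what ends a run. A fork moving at speed v stops spontaneously at rate k₀. Dead enzyme at concentration c adds displacement at rate k_ex·c. Independent rates add, giving a mean length

L_dead ≈ v/(k₀(c) + k_ex·c).

Replacement after spontaneous departure adds no term, because that run is already over. Crucially, k₀ may depend on c, since extra polymerase may bind and stabilize the helicase. Nor can k₀ be borrowed from the isolated polymerase, which may leave DNA much sooner.

Subtracting the buffer condition gives

v/L_dead − v/L_buffer ≈ k_ex·c + k₀(c) − k₀(0).

The intended calculation therefore undercounts displacement whenever stabilization occurs, and can return a negative frequency.

Now add active enzyme at the same c. If it stabilizes equally and takes over without a detectable pause, v/L_active ≈ k₀(c). At equal speeds, the displacements over distance D are

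N ≈ D·k_ex·c/v ≈ D·(1/L_dead − 1/L_active).

This leads to the procedure.

1. Record all three conditions, using a mutant that also lacks exonuclease activity. The active condition is the essential addition.
2. Split runs at pauses lasting at least three seconds below one tenth of mean speed. Fit exponentials above the resolution set by inactive tethers, and keep total lengths separately.
3. Test stabilization by asking whether the mutant prolongs unwinding by CMG alone.
4. Test retention by seeking restarts with only mutant free, and by offering active enzyme to forks assembled with mutant. Restarts and failed rescue both favor retention.
5. Follow bulk synthesis with saturating mutant. Normal growth ending near the unchallenged single-molecule total length shows competition and suggests replacement after dissociation, which the simulation should treat separately.
6. Calculate N for D = 20 kb. If its confidence interval includes zero, use an upper bound.

Stabilization remains a hypothesis for these proteins until tested. The estimate should not be extended to higher concentrations or the lagging strand.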